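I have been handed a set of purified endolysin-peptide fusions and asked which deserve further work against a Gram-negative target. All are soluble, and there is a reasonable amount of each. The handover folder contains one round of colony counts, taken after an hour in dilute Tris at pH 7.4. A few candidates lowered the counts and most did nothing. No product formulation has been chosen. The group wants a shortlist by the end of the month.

My first instinct is to replicate that assay and discard whatever fails twice. But if the buffer suppresses killing, replication will only reproduce the suppression. Leaving out salt is no guarantee: changing buffer at constant pH, or raising pH a little, can uncover several logs of activity.

So I need to vary buffer, pH and time together. Every candidate gets 20 mM Tris and 20 mM HEPES at both pH 7.4 and 8.0, with washed cells near a million CFU/mL. I will set pH at 37°C, since Tris loses about 0.03 units per degree of warming. Each tube gets a partner with storage buffer replacing enzyme. After 0, 1, 3, 6 and 12 hours at 37°C, I will neutralize, plate and compute log10(partner CFU/treated CFU), ignoring conditions where the partner also dies.

Could I just switch everything to HEPES? There is too little evidence to call it best, and even related constructs may differ.

I will rank only after the whole grid is done, requiring one log in three independent cultures. Shortlisted proteins will still need testing under real use conditions.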